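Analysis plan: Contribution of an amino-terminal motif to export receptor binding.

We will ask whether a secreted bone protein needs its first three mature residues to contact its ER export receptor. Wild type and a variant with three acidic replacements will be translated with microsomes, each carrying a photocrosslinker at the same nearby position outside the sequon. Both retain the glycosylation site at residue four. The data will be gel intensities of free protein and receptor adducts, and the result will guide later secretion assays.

Ordinarily, crosslinking would be compared directly between variant and wild type, but these may differ in glycosylation as well as in the motif. Acidic residues can leave the adjacent sequon unoccupied despite correct cleavage, whereas wild type can be both glycosylated and bound by receptor. This is not universal, and reports from different laboratories conflict, so we will first check our constructs.

We will introduce an acceptor asparagine-to-glutamine change into wild type, the variant and a cleavage-blocked control, then compare proteinase K-protected bands on a long gel. The variant will count as cleaved but unglycosylated if it matches both cleavable standards, 2–3 kDa below wild type, and stays put while Endo H lowers wild type.

If so, the primary comparison will be intact versus acidic motif with both in the glutamine background, using receptor adduct divided by translocated protein. This matters because removing a nearby glycosylation site can itself strengthen crosslinking. We will attribute a defect to the motif only after confirming that the glycan-free protein with an intact motif still binds and is secreted.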